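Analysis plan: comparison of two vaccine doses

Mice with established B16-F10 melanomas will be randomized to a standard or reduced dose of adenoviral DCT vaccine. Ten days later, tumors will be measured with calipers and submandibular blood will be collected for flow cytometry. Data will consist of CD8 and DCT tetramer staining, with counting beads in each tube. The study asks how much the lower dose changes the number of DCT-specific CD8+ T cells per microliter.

The primary count will be taken directly from the tetramer-positive CD8+ gate in blood. Tetramer falls short of IFN-γ staining when the cells come from dissociated tumors in this model, and a count from that tissue would require both assays. Here the tumors are only measured for size. All stained cells come from the circulation, where the shortfall does not occur, so no parallel peptide stimulation or adjustment is needed.

An analyst blinded to dose will select live, single CD8+ T cells and set one tetramer threshold using unvaccinated control blood. For each mouse, cells per microliter will equal (tetramer-positive events ÷ bead events) × (beads added ÷ microliters of blood stained). The percentage of CD8+ cells binding tetramer will be a secondary outcome.

Each mouse will contribute one observation. Counts will be compared on a log scale and presented as a ratio of geometric means with a 95% confidence interval. That tetramer-based ratio will be reported as the effect of dose reduction on the circulating response.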